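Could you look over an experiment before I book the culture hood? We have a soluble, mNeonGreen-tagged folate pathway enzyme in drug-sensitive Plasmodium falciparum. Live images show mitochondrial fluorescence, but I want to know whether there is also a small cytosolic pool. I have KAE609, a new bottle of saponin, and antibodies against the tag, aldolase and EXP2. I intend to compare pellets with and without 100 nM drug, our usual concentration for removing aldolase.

Add a 1 µM KAE609 sample, treat for 2 h, and draw your conclusion from that sample. Keep vehicle and 100 nM beside it. A concentration that removes all the aldolase can still leave part of another cytosolic enzyme behind. You would score that remainder as mitochondrial and could miss the very pool you are seeking. Mitochondrial signal can withstand the higher dose.

Before the main run, qualify the new saponin by showing that aldolase escapes with drug and stays with vehicle. Grow tightly synchronized parasites to 30–34 h in medium with normal sodium, since contaminating rings may keep their cytosol. Should aldolase persist, troubleshoot age and detergent before adding more inhibitor.

On the day, allow about ten million infected cells per condition. At the end of treatment, put saponin directly into each suspension to 0.05%. Rinse twice with PBS, take up the pellets in 2% SDS, and run the same parasite equivalents in every lane. Use all three antibodies, and obtain one against a soluble matrix protein, because EXP2 says nothing about mitochondrial integrity.

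Express each tag signal relative to EXP2, and divide the drug value by the vehicle value. One minus this retention is your candidate cytosolic share. A mostly organellar protein may show a slight loss only at 1 µM, so replicate it and make sure the matrix marker has not fallen too. If the two doses disagree, test further ones until retention levels off before stating a figure.

Also put some extracted, unfixed cells on poly-lysine and image within about 15 minutes with a mitochondrial marker. Any haze should be gone while the organelle stays fluorescent.

Regard 1 µM as a starting point, as it has been examined only for one enzyme's tagged isoforms. If possible, confirm that your fusion without its leader empties out completely, especially if it forms a large complex.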